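Supernatant from unstimulated human neutrophils boosts or suppresses the proliferation of fresh, anti-CD3/CD28 bead-activated T cells, depending on conditioning time. In RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum, supernatant collected within minutes or at 24 hours raises proliferation above that in unconditioned medium, without any inhibitor. At 48 hours it suppresses proliferation, and at 72 hours it abolishes it. Arginase activity is already substantial at 24 hours, so reading that activity as a sign of suppression can give you the wrong direction.

**Why does the effect reverse?**

Arginase gradually depletes arginine, masking a stimulatory effect that is still present. Blocking arginase turns 72-hour suppression into a boost, about tenfold by thymidine incorporation at 5 million neutrophils/ml, but adds nothing at 24 hours.

**What causes the boost?**

The likely explanation is a small, unidentified substance released by neutrophils. The activity in 72-hour supernatant is below 3 kDa, although it is unproven that the early activity is the same. It could be an ordinary nutrient missing from the medium rather than an immune signal.

**What should I do by default?**

Measure proliferation at your own conditioning time. A workable series is 30 minutes and 24, 48 and 72 hours, at 2.5 million neutrophils/ml.

To reveal hidden stimulation, prepare a paired supernatant with 1 mM nor-NOHA, an arginase inhibitor. The drug carries over and could act on T cells, so include an inhibitor-only control. Confirm that suppression reflects arginine loss by preventing it with 500 to 1,000 µM arginine or a second inhibitor, 100 µM INCB001158. Add each from the start of conditioning.

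**Where does this hold?**

The boost with arginase blocked extends to CD4, CD8, antigen-stimulated and myeloma patients' T cells, but reportedly not to resting T cells. Suppression at 72 hours is complete from 1.25 million neutrophils/ml but absent at 0.25 million. Standard RPMI already contains about 1 mM arginine, which can prevent it. In at least one type of pre-expanded, antigen-specific T cell, uninhibited 72-hour supernatant increases tumor killing and only moderately reduces proliferation. With expanded cells, other readouts, direct coculture or tumors, establish the direction yourself.

**Will the boost carry over to complete serum?**

That is unproven, so check first. Condition medium for your intended time with 2.5 million neutrophils/ml and 1 mM nor-NOHA, in both dialyzed and complete serum, alongside identically handled cell-free media. Compare raw proliferation counts in your own activated T cells. If the boost appears in both sera, keep your usual serum. If it appears only in dialyzed serum, treat it as dependent on the medium and do not generalize it.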